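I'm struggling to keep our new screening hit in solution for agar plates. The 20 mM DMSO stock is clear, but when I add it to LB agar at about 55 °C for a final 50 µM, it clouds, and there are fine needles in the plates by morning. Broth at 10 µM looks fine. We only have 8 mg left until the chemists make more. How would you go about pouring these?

I'd pour at a lower concentration, since 50 µM is evidently above its solubility and those plates deliver an unknown dose. Test 10, 20 and 30 µM in 1 mL agar wells, then check for needles under a microscope after overnight incubation. Use the highest clear concentration that's still active.

Predilute the stock in DMSO to give 1% final, add it to 50 to 55 °C agar while swirling, and pour immediately. Include a solvent control and use the plates that day, as refrigeration encourages crystals.

If you need 50 µM, try 0.5 to 1% hydroxypropyl-β-cyclodextrin, rechecking activity because it can sequester the compound. Otherwise, work in broth. Six-well plates at 3 mL per well will stretch your supply, taking only 7.5 µL of stock each at 50 µM.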